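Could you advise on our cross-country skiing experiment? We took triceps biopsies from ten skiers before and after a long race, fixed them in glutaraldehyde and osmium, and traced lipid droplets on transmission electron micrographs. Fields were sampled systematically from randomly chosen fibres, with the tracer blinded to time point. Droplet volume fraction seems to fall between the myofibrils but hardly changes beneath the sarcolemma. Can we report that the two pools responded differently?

A hasty report would call the pools different just because one change is significant and the other is not. You need to test the difference itself.

Regional lipid results deserve extra suspicion when they come from Oil Red O, which favours the fibre edge and can miss central depletion. Those need confirming with BODIPY 493/503 or electron microscopy. You traced droplets directly on electron micrographs, so that dye bias cannot be operating, and you can analyse what you have.

For each compartment, calculate 100 × droplet area / sampled compartment area as your estimate of volume fraction. Average within each biopsy, keeping fibre types separate if you identified them. Fit a mixed model with compartment, time and their interaction, allowing for repeated measurements within skiers. Because the pools may start at different levels, show relative as well as absolute changes, with confidence intervals.

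If the interaction supports it, report preferential intermyofibrillar depletion after this race. Add droplet number and size to show how the loss occurred. No further staining is needed.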